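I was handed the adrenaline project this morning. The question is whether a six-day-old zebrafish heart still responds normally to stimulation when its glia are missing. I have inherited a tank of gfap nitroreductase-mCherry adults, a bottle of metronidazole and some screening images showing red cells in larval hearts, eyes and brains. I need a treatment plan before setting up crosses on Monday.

The key decision is to put the drug into the caudal vein. If I bathe the larvae, I will hit central glia as well, and an altered response could originate in the brain. Venous injection can deplete the heart while leaving retinal signal apparently unchanged.

My first worry is dilution. Multiplying needle concentration by injected volume and dividing by body volume leaves around a hundredth of what I started with. But that assumes complete mixing, and the heart lies directly downstream of my needle. My second worry is that metronidazole gets into nervous tissue. It does, but it still has to arrive in a killing amount. First-pass exposure has not been measured, so I will let imaging decide.

First I need a nuclear reporter in the cross, to count cells. Cardiac glia emerge around day 4, so I will try single and daily injections over days 3 to 5 at several doses, alongside matched vehicle injections. I want the smallest exposure that depletes the heart.

On day 6 I will image hearts and retinas, subtract background from mCherry, and take 1 − treated mean / vehicle mean as each organ's loss. There is no established percentage to aim for. If both signals drop, I will cut the dose.

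About eight larvae per group is a reasonable start for the heart. For retinal sparing I need 16 × (standard deviation / smallest important difference)², which means 64 per group if half a standard deviation matters. The confidence interval must exclude any loss I would find unacceptable.

Sparing rests on thin evidence from one driver, so I will look directly at brain, spinal cord and gut. I won't extrapolate to other target organs, older fish or more sensitive enzymes.

Finally, I will repeat the adrenaline challenge after laser ablation of the same cardiac cells, with separate controls. Agreement would make drug toxicity and brain injury unlikely explanations.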